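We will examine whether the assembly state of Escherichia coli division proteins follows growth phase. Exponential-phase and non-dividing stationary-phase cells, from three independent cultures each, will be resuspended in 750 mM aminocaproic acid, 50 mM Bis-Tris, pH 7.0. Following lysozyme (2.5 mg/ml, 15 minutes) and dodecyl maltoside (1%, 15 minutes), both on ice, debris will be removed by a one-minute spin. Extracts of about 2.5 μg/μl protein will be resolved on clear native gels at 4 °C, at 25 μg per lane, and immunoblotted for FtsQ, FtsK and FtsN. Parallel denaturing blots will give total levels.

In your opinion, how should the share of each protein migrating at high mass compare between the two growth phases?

FtsK, FtsQ and FtsN are recruited to the septum when a cell divides. An exponential culture contains many cells with assembled division machinery, whereas a non-dividing stationary culture should contain few. Dodecyl maltoside, cold handling and clear native electrophoresis are gentle enough to give those associations a reasonable chance of surviving.

Could the extraction itself leave these membrane proteins in nonspecific clumps that pass for a complex? That is mainly a risk when detergent is scarce. Here, 1% dodecyl maltoside is 10 mg/ml, roughly four times the protein by mass and about a hundred times its critical micelle concentration, and the aminocaproic acid also aids solubilisation. Any large particles that escape the short spin would tend to stay in the well or smear. Moreover, both phases receive the same treatment at the same protein concentration, so clumping would have to strongly favour one extract to create or conceal a difference. Nothing here makes that likely.

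Stationary cells may contain less of these proteins, but the denaturing blots will show this, and expressing high-mass signal as a fraction of each protein's total lane signal separates assembly from abundance. Three independent cultures are reasonable for detecting a pronounced shift.

I expect the high-mass share of all three proteins to be greater in exponential phase. In stationary phase, that signal should be weak or absent, with the remaining protein running mainly as smaller subcomplexes or free protein.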